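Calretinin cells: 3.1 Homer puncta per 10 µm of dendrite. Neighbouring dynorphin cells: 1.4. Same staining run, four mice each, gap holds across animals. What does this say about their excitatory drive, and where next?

The calretinin cells have about 2.2 times the density of Homer puncta, and consistency across mice in one staining run makes that convincing. It suggests greater excitatory input if Homer detects synapses equally well in both, but drive also depends on dendritic length, synaptic strength and presynaptic activity. A dynorphin cell with twice the dendrite would have nearly as many synapses.

I'd go on in this order:

- Check that most spines on both types have clear puncta. Homer is faint at many synapses on dorsal horn GRPR neurons despite good staining nearby, though your cells may not share this. If spines often look empty, recount both types using Cre-dependent viral PSD95-tagRFP alongside the fill.
- Reconstruct five to ten cells of each type and estimate total synapses from length and density. Include spines and sample both proximal and distal branches, since density can vary along the tree.
- Identify the inputs using spare sections. Assuming this is dorsal horn, strong VGLUT2 mainly marks local excitatory boutons, VGLUT1 marks myelinated low-threshold afferents and corticospinal axons, and CGRP and IB4 mark nociceptor classes. Include Pax2, because both populations contain excitatory and inhibitory cells.
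- Record mEPSCs at about -70 mV in TTX with inhibition blocked, aiming for 12 to 15 cells per type across at least four mice. Higher frequency in calretinin cells would support your interpretation. Similar frequencies would make me look at total synapse number, release rates and silent synapses.

If recording isn't available, GluA2 staining at the puncta gives a rough indication of synaptic strength. For now, report a higher density of Homer puncta, plotting each mouse as one point.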